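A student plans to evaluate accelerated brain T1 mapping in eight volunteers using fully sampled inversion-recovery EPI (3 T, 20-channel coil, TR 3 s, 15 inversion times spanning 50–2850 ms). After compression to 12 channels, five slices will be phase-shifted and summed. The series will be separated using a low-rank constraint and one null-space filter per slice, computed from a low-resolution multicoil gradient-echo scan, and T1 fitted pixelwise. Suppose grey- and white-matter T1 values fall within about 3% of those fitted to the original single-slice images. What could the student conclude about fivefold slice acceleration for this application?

One thing to consider is whether a single filter per slice can cope with contrast that changes so much across inversion times. Near a tissue's null, even slight leakage from a brighter slice could distort the recovery curve. However, the filters mainly encode each slice's coil sensitivity relationships, and these do not change with inversion time. Provided the gradient-echo scan has signal throughout the brain, its contrast need not match the EPI. Any residual dependence on contrast, or mismatch from EPI distortion, is also already tested by your comparison, since the fits use all 15 times. Leakage large enough to spoil tissue T1 would have shown up as disagreement, although difference maps are worth viewing because regional averages can hide local errors.

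The other consideration is that the slices are combined after acquisition. This retains real anatomy, coil geometry and phase shifts, so it is a fair test of the separation problem. It also sums five sets of receiver noise, where a true simultaneous acquisition would have one, making it somewhat conservative on noise. It does not test multiband pulse imperfections, power limits or correction of slice-specific ghosts in collapsed data. These are usually manageable at 3 T, but limit how far the claim extends.

The student could reasonably conclude that, in retrospective simulation with this coil, slice spacing and protocol, the method separates five slices well enough to preserve grey- and white-matter T1 to about 3% of the single-slice values. That supports fivefold acceleration as feasible for this application. It shows agreement with the reference rather than absolute T1 accuracy, and a true multiband acquisition is the next step to confirm performance and time saved.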